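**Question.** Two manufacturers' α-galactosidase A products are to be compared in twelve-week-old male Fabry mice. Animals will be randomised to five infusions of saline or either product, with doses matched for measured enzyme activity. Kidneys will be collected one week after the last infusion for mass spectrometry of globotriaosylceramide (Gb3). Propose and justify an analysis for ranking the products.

**Model answer.** Unequal amounts of active enzyme would spoil the ranking, but the doses are activity-matched.

The subtler issue is that one name covers several molecular forms. Adding forms that respond to forms that don't mutes the apparent effect. Similarly, in one inherited dementia, staining all forms of glucocerebrosidase can conceal loss of the mature enzyme, because an incompletely processed version accumulates.

In Fabry mouse kidney, treatment removes non-hydroxylated Gb3 while mono- and di-hydroxylated Gb3 remain essentially unchanged. Both groups' totals therefore contain a large common remainder, and unequal products may appear equivalent.

I would measure all three classes, assigning species by structure before comparing groups, and normalise to internal standard and protein. I would rank the products on each mouse's non-hydroxylated sum, giving the ratio of geometric means and its confidence interval. The hydroxylated classes would be reported separately, since they are still stored substrate.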